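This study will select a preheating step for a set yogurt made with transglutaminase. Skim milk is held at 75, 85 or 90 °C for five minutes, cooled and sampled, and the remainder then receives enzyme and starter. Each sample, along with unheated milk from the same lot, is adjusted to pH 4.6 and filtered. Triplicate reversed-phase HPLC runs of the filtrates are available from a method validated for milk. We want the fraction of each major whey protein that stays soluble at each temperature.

A hasty report would label these measurements unreliable because the recipe contains transglutaminase, and would set aside sound data. That concern applies to milk in which the enzyme has acted. There, cross-linked products probably elute beneath the whey peaks and conceal monomer loss, so a separate technique such as SDS-PAGE is required. Our samples were withdrawn before enzyme addition and contain none of its products. The standard analysis therefore applies.

We will convert β-lactoglobulin and α-lactalbumin areas to concentrations using their calibration curves and correct for dilution during acidification. For each protein, the soluble percentage will be 100 times the concentration in the heated sample divided by that in the unheated milk. The remainder will be reported as denatured, as defined by insolubility at pH 4.6.

Blanks and check standards must meet the usual acceptance limits. We will present the mean and analytical spread at each temperature, with no additional gel work. The conclusions will describe the milk as it stands just before dosing.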